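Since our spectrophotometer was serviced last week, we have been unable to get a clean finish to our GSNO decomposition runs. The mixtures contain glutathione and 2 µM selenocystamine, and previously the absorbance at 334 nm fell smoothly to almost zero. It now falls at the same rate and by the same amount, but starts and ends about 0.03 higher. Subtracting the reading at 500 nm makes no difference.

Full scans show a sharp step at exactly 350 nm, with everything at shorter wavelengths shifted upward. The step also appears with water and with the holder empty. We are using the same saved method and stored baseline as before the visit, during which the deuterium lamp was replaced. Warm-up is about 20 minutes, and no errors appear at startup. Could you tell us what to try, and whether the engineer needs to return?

Record a new baseline, because the stored one almost certainly no longer matches the instrument. You probably won't need the engineer. Many spectrophotometers switch between the tungsten and deuterium lamps at 350 nm, so a correction recorded with the old deuterium lamp leaves an offset only below that wavelength. This also explains why subtracting 500 nm does nothing, as that reading uses the other lamp. The step with an empty holder rules out your reaction mixture.

Let both lamps warm up for an hour this once, then run any instrument baseline or lamp replacement routine in the manual with the compartment empty. Next, collect a fresh baseline with buffer across your full range, using your usual slit width and scan speed. Make sure the saved method uses this one, since it may reload the old file when opened. Rescan the buffer, which should be flat to within a few thousandths, and repeat one reaction. It should finish near zero again.

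If the step remains, move the lamp changeover to about 370 nm, if the software allows, and rebaseline in a newly created method. A step that follows the changeover points to lamp alignment or stability, while one that stays at 350 nm suggests a filter change at that wavelength. Also watch the blank at 334 nm for the length of a normal run after your usual 20 minute warm-up. If it drifts and then settles, simply allow longer.

Call the engineer back if the step survives a fresh baseline, returns within a session, or comes with noisy UV readings. Send the empty-holder scan and ask for the lamp seating and changeover mechanism to be checked as part of the original service.

This week's runs should still be usable. A constant offset changes neither the absorbance lost nor rate constants fitted with a free endpoint. For absolute concentrations, subtract the blank's offset at 334 nm, and measure that before you overwrite the old baseline.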